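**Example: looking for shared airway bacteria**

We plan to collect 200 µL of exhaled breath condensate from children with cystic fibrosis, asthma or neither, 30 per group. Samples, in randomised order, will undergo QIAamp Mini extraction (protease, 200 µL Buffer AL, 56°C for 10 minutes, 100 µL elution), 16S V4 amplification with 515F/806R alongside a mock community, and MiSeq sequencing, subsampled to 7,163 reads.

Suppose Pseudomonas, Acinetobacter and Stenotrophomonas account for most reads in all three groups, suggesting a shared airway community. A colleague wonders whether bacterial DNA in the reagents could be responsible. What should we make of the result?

Breath condensate is mostly condensed water, and 200 µL contains very little bacterial DNA. Universal primers also amplify the traces in extraction kits and PCR reagents, which can dominate such samples. Pseudomonas, Acinetobacter and Stenotrophomonas are all classic reagent contaminants, and shared reagents would put them in every group. Randomisation cannot remove that background, and a DNA-rich mock community would swamp it.

Our colleague is therefore probably right, and we cannot claim a shared airway community, although some Pseudomonas could be genuine in cystic fibrosis. We should sequence collection-device, extraction and PCR blanks, measure 16S copies by qPCR, and credit only sequences clearly exceeding that background.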